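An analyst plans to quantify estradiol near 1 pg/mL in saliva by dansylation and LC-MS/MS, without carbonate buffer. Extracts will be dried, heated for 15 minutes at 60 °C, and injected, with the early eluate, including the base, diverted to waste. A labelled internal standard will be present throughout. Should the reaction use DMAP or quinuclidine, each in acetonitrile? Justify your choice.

Model answer: Either amine might be feared to suppress ionization, but both are diverted before reaching the source. The real issue is that each stands in for a proven ingredient, and general renown as a catalyst does not predict yield with a particular partner. In trace work, lower yield means a higher quantification limit.

DMAP is the more famous, yet it gives about 70% of carbonate's product in estradiol dansylation, and about 40% with pyridine-3-sulfonyl chloride. Its lower basicity (conjugate-acid pKa 9.7, against about 11) may be responsible. Choosing it would raise the limit roughly 1.4-fold and lose the weakest samples, despite the internal standard.

The analyst should use quinuclidine, which equals carbonate with both reagents. This ranking is specific to the reagent, since both bases promote reaction with the aryl fluoride MPDNP-F. Enough free base should be added to neutralize the HCl. Because the evidence is narrow, absolute product areas should be checked against an identically desalted carbonate reaction, aiming for about 100%, and the limit established in saliva.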